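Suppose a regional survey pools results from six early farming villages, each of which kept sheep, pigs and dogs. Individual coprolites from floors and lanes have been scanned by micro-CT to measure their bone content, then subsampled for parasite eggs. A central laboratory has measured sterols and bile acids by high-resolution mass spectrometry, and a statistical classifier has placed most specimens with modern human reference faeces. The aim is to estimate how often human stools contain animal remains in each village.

Begin with how the measurements arise. Faecal lipids reflect diet, the host's metabolism and its gut bacteria, so they identify a species indirectly. A dog sharing human food or eating human faeces might acquire a similar profile. That explanation is untested, but human-looking lipids can accompany abundant dog DNA, and a classifier sees only the lipids.

Let f be the canine fraction of specimens labelled human. If animal remains occur in a proportion p of human stools and q of dog stools, the survey observes (1 − f)p + fq. The bias is f(q − p), which is upward if dogs ate more scraps. More specimens will not shrink it, and existing evidence is too slight to supply f. We therefore need an independent marker for each specimen, including those without bone.

The gut sheds its own cells, which makes host DNA that marker. Because surfaces collect contamination, take about 0.25 g from inside. Release DNA by 15 minutes of bead beating and overnight proteinase K digestion at 35°C. Remove inhibitors by centrifuging in binding buffer at 4°C for 6–24 hours until clear, then purify on silica.

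Most of the DNA is microbial, so sequence roughly 2–4 million shotgun reads. Very short reads match ambiguously and duplicates add no evidence, so keep unique reads of at least 24 bases. Mammals share sequence, so assign by lowest common ancestor against a broad database including human, dog and livestock.

Report dog reads D, human reads H and D/(D+H). Lacking a validated boundary, compare with blanks, surrounding sediment and securely attributed coprolites. Old DNA should be short and show terminal C-to-T damage, so check both hosts. Consider contamination and eaten dog meat, using gut microbiome composition as a further check.

Estimate p from specimens where authenticated DNA and lipids both indicate humans. Exclude dog-dominated specimens as possibly canine, stating the conflict, and list those without usable DNA as unconfirmed.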